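A plant virologist delivering two fluorescent reporters equally would naturally assume that they contribute equally. They may not, for unknown reasons. Cells showing both colors then become scarcer, and a calculation built on equal shares concludes that too few genomes start replicating per cell.

A crystallographer who adds zinc tends to model zinc, even where the enzyme has kept the lighter manganese. Refinement accommodates the mistake by reporting sites about four-fifths full. In both cases, the fitted number pays for an untested choice.

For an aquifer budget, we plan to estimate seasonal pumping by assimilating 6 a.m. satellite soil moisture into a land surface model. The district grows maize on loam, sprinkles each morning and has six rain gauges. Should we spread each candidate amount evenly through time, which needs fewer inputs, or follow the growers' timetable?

Timing, like color share or metal identity, is chosen beforehand, leaving only the amount to adjust. In these models, pulses can leave soil wetter on average than equal water applied steadily, so an even spread needs extra water to match the observations. Just 0.01 cm³/cm³ can shift irrigation by 20% or more, and pumping could come out about 50% high despite excellent weekly correlation. Follow the timetable and, since labs report mixed results, measure the effect.

1. Simulate equal water under both schedules, and compare mean 6 a.m. moisture.
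2. Divide the difference by the moisture gained per unit of irrigation to approximate the error.
3. Give every ensemble member the actual hours and days.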